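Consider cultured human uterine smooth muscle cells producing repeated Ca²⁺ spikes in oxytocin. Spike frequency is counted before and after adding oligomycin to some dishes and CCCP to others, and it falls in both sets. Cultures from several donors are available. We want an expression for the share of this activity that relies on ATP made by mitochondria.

Define inhibition as I = 1 − after/before, and subtract the matching vehicle value.

Oligomycin stops mitochondrial ATP synthesis, but also keeps electron carriers reduced, favouring reactive oxygen species (ROS) that can inhibit spiking. Treating the contributions as roughly additive gives I(oligomycin) = A + R, where A reflects ATP loss and R oxidation.

CCCP collapses the mitochondrial potential, giving I(CCCP) = A′ + D, where A′ is its own ATP effect and D covers other consequences of depolarization.

These totals can match even when A and A′ are zero. Separating the terms requires removing one, so repeat every condition with the mitochondrial antioxidant MitoTEMPO at 10 µM. For each donor, calculate:

R ≈ I(oligomycin) − I(oligomycin with MitoTEMPO).

The equivalent difference for CCCP should be near zero. Otherwise, ROS may contribute to both.

Incomplete scavenging underestimates R, so measure total ROS and superoxide to verify that the rise was prevented. The remainder is only a candidate for A until ATP is measured. Evidence for R is arterial and inconsistent across laboratories, so test whether it exceeds zero here.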